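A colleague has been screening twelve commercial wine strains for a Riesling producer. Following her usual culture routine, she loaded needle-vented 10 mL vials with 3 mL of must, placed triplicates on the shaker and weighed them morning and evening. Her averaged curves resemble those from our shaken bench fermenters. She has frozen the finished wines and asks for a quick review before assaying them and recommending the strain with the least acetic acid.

I would rerun this with 5 mL per vial on an incubator shelf. The curves are reassuring only about average sugar conversion. Shaken 3 mL cultures can follow larger shaken fermenters closely while building up much more acetic acid and acetaldehyde than a cellar would see. Shaking also weakens agreement among replicates, probably via oxygen, so her winner could be an accident.

Raising the volume but keeping the shaker is only a partial cure. Scatter remains greater than in resting vials, and acetic acid then tends to come out lower.

She should first assay a few frozen samples, provided their sugar is below 1.5 g/L. Ordinary wine has around 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde, and an excess of both across strains would suggest too much air.

Since results elsewhere are mixed, she should also confirm the change in her Riesling, using four strains and six vials per setup. For each trait, she should express standard deviation as a percentage of each strain's mean and average those percentages. The preferred setup has the lowest sums, taken separately over kinetics and metabolites.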